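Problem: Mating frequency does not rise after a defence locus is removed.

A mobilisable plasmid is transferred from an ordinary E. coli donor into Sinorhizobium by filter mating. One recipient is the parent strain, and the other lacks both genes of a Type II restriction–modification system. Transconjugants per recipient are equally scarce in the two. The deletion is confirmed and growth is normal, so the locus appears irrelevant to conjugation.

Possible cause: Removing the methyltransferase can switch on a nuclease that cuts methylated DNA, including DNA marked by the donor's Dcm. Equal frequencies could then reflect two different strong barriers. How common this is remains unknown, so check your strain.

Remedy:

1. Build a recipient with only the endonuclease inactivated. Using a plasmid with unprotected recognition sites, divide its mating frequency by the parent's. This is the fold restriction. Calculate the interval from log frequencies of independent matings, and call restriction weak only if it sits tightly around one.
2. Mate the two-gene deletion with matched donors that have or lack methylation. Better transfer from the unmethylated donor suggests a second barrier. Where transfer between your Sinorhizobium strains is possible, also compare the parent and the deletion as donors.
3. Express the methyltransferase alone in the deletion recipient as it grows before mating, with an empty vector as the control. Renewed repression should improve transfer of methylated plasmid and leave transfer of unmarked plasmid unchanged.

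If both mutants respond alike to every donor, your original comparison was adequate.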